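Tiny vesicles carrying the enzyme IRAP can all but vanish from immune cells depleted of the trafficking protein Sec22b, possibly through misrouting. Researchers deplete Sec22b to close a different supply route, and routine stains look reassuring. Since IRAP also helps cells display antigens, that route may receive undue credit. Interconnected systems are hard to break in only one place.

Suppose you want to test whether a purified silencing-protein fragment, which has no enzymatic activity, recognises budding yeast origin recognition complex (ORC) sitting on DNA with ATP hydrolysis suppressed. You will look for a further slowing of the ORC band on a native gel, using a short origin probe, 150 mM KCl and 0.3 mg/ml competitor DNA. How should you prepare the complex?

You must switch off one activity and preserve its neighbour, although shared parts may take both down. The tempting switch, the hydrolysis-dead mutant Orc4-R267A, resembles Sec22b depletion, with DNA binding as the vanishing vesicles. With little starting complex, you could miss a real interaction.

This mutant's reassuring footprints come from mild conditions. In your buffer it gets none of the roughly sevenfold increase in binding that ATP gives normal ORC. Use wild-type ORC with ATPγS, a slowly hydrolysed analogue that supports similar binding to ATP. Confirm a strong ORC band beside an ATP control, and then add your fragment.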